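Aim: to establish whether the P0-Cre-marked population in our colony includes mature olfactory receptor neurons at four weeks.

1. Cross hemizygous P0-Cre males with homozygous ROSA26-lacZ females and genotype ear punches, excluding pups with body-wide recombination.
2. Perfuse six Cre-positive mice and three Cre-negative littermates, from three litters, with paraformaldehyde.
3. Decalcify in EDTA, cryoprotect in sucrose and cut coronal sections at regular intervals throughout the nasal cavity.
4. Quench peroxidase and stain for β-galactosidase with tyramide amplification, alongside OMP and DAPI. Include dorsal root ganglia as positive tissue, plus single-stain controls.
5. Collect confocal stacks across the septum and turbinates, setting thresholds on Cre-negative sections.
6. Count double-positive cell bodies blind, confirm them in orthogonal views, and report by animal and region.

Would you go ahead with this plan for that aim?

Nasal tissue poses a few difficulties for a lacZ reporter, starting with the need to fix and decalcify it. Those steps can weaken enzyme activity, and endogenous galactosidase can confuse X-gal staining. You are detecting the bacterial protein with an antibody after gentle EDTA treatment, so neither problem carries much weight. Dorsal root ganglia will show that detection works, and amplification helps with modest ROSA26 expression.

Tyramide can bring background from endogenous peroxidase, and olfactory mucosa has some autofluorescence. Quenching addresses the first, while thresholds set on Cre-negative nasal sections account for both, along with nonspecific antibody binding and reporter leakiness. Single-stain controls cover bleed-through. A more particular concern is that P0-Cre labels olfactory ensheathing cells, which wrap OMP-positive axons closely enough to look double-labelled. However, those profiles lie in the nerve bundles beneath the epithelium, and you are counting cell bodies with DAPI and orthogonal confirmation. The same check should distinguish neurons from labelled supporting cells beside them. OMP is an appropriate marker of maturity at four weeks, and sampling throughout the cavity guards against missing patchy labelling.

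Genetically, germline or very early recombination could label neurons indiscriminately. Your cross brings Cre and the reporter in from separate parents, and you exclude pups with body-wide recombination, so that risk is small. P0-Cre might also be expressed transiently outside the neural crest, which would undermine a claim about embryonic origin. Your aim is only to establish whether the marked population in your colony includes mature receptor neurons, and that does not depend on where or when Cre acted.

I would go ahead as planned. I am fairly confident that the risk of mistaken identification is low, because the plausible sources of false overlap are already covered. Convincing double-positive cell bodies across animals, absent from Cre-negative littermates, would answer your question, while finding none would suggest that such cells are rare or absent at this age.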